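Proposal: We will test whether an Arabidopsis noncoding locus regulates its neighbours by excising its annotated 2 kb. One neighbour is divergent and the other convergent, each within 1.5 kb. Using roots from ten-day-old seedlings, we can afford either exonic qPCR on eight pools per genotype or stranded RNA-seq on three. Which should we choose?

Review: Either way, a single excision is standing in for the loss of a single function. Where one structure does several jobs, that overstates the job you meant to test. Enzymologists meet this in phospholipase D1, where a substitution intended to prevent phosphorylation reportedly abolishes resting activity as well. Nobody knows why, but it makes phosphorylation look more important than the experiment can show.

Your segment's other job may be ending transcripts on both strands. In mouse, unannotated promoters that survive a deletion can read on into flanking genes, including divergent ones. I only suspect it in your plants, but same-strand extension could inflate one neighbour, and opposite-strand extension might depress the other. Exonic qPCR would present both as regulation, however many pools you ran.

Choose sequencing, and go beyond the count table. Plot uniquely mapped reads by strand through both neighbours in both genotypes. Locate real starts and ends in wild type, then follow any transcript deprived of its end past the junction. Verify extensions with long reads, and describe any accompanying expression change as an effect of the allele.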